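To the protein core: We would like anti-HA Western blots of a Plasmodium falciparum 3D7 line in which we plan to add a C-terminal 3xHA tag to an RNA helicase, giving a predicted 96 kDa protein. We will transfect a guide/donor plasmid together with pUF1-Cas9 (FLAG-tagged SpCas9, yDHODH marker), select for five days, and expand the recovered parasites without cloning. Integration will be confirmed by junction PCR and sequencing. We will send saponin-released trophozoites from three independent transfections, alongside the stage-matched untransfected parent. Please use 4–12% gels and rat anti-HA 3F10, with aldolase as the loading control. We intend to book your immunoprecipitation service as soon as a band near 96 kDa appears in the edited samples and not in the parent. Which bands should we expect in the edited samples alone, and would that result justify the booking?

The edited parasites will differ from the parent by more than the tag, because they will have received two plasmids that may persist after five days of selection. I therefore need to consider whether either could produce an HA signal of its own.

Cas9 should run at about 160 kDa and yDHODH at about 35 kDa. I would not expect 3F10 to recognize FLAG, so as described, both should be invisible. An unlisted HA epitope in your copy of the plasmid would change that, and a Cas9 breakdown product could then land near 96 kDa in all three transfections. Nothing you describe indicates one, but the parent lane could not expose it.

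The donor certainly does encode HA, joined in frame to the end of the helicase gene. AT-rich sequence can act as a weak promoter, so a retained plasmid might express a tagged fragment without integrating. An ordinary homology arm of several hundred bases would encode only a few tens of kilodaltons, however, so it is a very unlikely source of a 96 kDa band.

Antibody binding to native parasite proteins, or to red cell material left after saponin treatment, should also appear in the stage-matched parent. Saponin leaves the parasite's own membrane largely intact, so I expect a nuclear or cytoplasmic helicase to stay in the pellet. Unedited parasites in your uncloned populations could weaken the signal and reduce the immunoprecipitation yield, but they would not create a false band.

I therefore expect one band specific to the edited samples, near 96 kDa, possibly with fainter breakdown products beneath it and with intensity varying between transfections. Together with sequenced, in-frame junctions, that would make me quite confident that we are seeing the helicase. As the one precaution, search the complete sequences of both plasmids for any HA coding sequence beyond the intended tag. If there is none, the result justifies the booking.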